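An injection of the implantation signal LIF on day four of pregnancy fails in certain mice with deficient uterine glands and weak progesterone responses. On day five it succeeds, because their uteri become receptive late.

Morpholinos, which make cells skip a chosen RNA segment, can similarly look useless in mature cultured retina when assessed after days. Their effect grows over weeks, possibly owing to slow entry. Each test closes before its subject is ready.

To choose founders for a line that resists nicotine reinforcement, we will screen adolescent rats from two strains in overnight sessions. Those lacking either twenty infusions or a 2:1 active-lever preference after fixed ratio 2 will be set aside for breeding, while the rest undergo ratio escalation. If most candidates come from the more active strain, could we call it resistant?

This screen also treats an early negative as permanent, and so will collect laggards along with true nonresponders. The breeding decision is the day-four injection, and lever preference is the readiness still to come. Some candidates may consume ample nicotine, probably because pressing both levers suffices at low cost. The strain could be wrongly labelled resistant, and the line founded on slow discriminators.

Before choosing founders, replace twenty infusions with the upper 95% confidence limit of the mean for concurrent saline rats of the same strain. Send every rat above it through escalation, since price may matter here as well as time. Those reaching 2:1 within a predefined window are late acquirers and should leave the candidate list before the strains are compared.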